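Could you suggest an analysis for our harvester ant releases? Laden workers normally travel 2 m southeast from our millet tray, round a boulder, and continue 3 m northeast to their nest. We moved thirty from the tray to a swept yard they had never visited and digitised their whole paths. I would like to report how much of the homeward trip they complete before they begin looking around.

Keep the full paths, because cutting at the first sharp turn could discard a whole leg of homing. Ants from a bent trail can take up its next bearing on strange, unmarked ground.

First, extract each ant's heading after that turn. Next, check for clustering with Rayleigh's Z = nr², where n counts ants and r is mean resultant length. If headings cluster, compare their mean's 95% confidence interval with northeast. Count a match as retracing, even for turns only 0.8–1.6 m from release, since early switching is expected. Repeat on later segments until the shared direction disappears.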